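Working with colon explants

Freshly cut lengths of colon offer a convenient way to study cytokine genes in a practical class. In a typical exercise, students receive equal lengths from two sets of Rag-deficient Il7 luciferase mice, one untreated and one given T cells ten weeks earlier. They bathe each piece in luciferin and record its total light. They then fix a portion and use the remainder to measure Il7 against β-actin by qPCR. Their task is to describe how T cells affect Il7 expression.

Brightness alone cannot answer this, because equal lengths contain unequal numbers of producers. By consuming IL-7, T cells reverse epithelial overgrowth and reduce light. Normalization mostly hides this shrinkage, as target and reference transcripts fall together. Removing IL-7 also seems to lift receptor-mediated repression of its gene, so the dimmer explant can have the higher Il7/β-actin.

Count epithelial cells in sections, express both counts and light relative to untreated tissue, and divide relative light by relative count. Published findings are inconsistent, so verify that this quotient and the qPCR ratio move the same way.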